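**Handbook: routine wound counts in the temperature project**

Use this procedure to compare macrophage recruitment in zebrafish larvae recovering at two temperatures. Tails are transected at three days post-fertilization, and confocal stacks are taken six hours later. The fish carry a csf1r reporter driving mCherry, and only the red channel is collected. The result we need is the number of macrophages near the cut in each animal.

Red counts include neutrophils when the label is mpeg1:mCherry (gl23). That line needs mpx:GFP alongside it so that uniformly double-positive cells can be assigned to the neutrophils. These fish use csf1r, which is not known to share that overlap, so the ordinary single-channel count is appropriate.

1. Match larvae for stage and cut at the same position, because age and wound size can affect recruitment.
2. Capture the entire thickness of the tail with constant settings, so that deep or dim cells are equally detectable in both groups.
3. Code the file names before scoring, so that expectations cannot influence borderline decisions.
4. Mark the area from the end of the caudal vascular loop to the cut edge, because shared landmarks make animals comparable.
5. Leave out pigment cells, which csf1r also labels. If one is hard to identify, a brief timelapse helps, since pigment cells barely move.
6. Count the remaining red cells while stepping through the slices, because a projection can merge neighbors.
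7. Enter that number as macrophages and compare temperatures using one value per larva, since cells within an animal are not independent replicates.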